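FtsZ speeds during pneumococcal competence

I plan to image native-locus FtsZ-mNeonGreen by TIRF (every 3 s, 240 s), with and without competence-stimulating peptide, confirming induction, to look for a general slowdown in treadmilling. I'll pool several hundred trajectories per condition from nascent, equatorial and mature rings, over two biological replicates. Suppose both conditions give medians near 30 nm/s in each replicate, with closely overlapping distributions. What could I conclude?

Your sampling suits the speed you are measuring. At 30 nm/s, a filament advances 90 nm per frame and takes about 17 seconds to cross a visible arc of roughly 500 nm, giving five or six frames. A halving of speed would give 45 nm per frame over about eleven frames, still easily measured within 240 seconds. You are therefore not near a detection floor that would force both medians to agree.

Timing could matter because competence is transient. However, it develops within roughly ten minutes of peptide addition and its effects last tens of minutes, so a four-minute movie fits comfortably within the induced period you are confirming.

Pooling could hide a change confined to one ring class. If only a tenth of trajectories slowed, the median might barely move. But a general slowdown would affect most trajectories, and even a 20% reduction would shift the median from 30 to 24 nm/s and displace the distribution. Concealing that would require a compensating shift towards much faster rings in both replicates, which is unlikely given the closely overlapping distributions.

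You could conclude that competence causes no appreciable general slowdown of FtsZ treadmilling under these conditions, with speeds remaining near 30 nm/s during the period imaged. That leaves room for a change of a few percent or one restricted to a minority of rings, and it does not address ring structure or constriction rate, but it answers the question you set.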